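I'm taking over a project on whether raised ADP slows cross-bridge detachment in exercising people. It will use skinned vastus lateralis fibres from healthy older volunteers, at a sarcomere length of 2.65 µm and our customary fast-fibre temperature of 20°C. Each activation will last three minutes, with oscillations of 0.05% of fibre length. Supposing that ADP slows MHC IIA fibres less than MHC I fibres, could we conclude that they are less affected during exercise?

The claim concerns one condition, and the measurement is made in another, apparently chosen to keep the material intact. Protective settings tend to be handed down without the procedures that made them necessary. They can then go on altering results while preventing very little damage.

Our protective setting is a bath seventeen degrees below body temperature. Steps in the cross-bridge cycle differ in temperature sensitivity, so I can't assume that the ranking would hold. Even a direction can change: high phosphate with acidosis makes IIA kinetics slower at 25°C and faster at 37°C. I don't know whether ADP does anything similar. The supposed result would stand for 20°C, but we might credit exercising fast fibres with a resistance that they lack.

And we needn't accept that uncertainty. Both types can take about three minutes of full activation at 37°C with only 3–5% excluded, probably because secure ends and minimal movement prevent much of the damage attributed to heat. I'll fix the ends with glutaraldehyde, clip on the fixed parts, and activate once at 15°C. After relaxing each fibre and resetting its sarcomere length, I'll warm it over 1–2 minutes and make the ADP comparison at 37°C, keeping our amplitude and discarding any that lose over 10% of their tension.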